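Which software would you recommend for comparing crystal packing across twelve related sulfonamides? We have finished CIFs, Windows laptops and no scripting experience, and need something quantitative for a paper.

I'd use Crystal Packing Similarity in Mercury, which needs no scripting but does require a CSD licence. Compare all twelve using 20-molecule clusters and the default 20% and 20° tolerances, allowing molecular differences and ignoring hydrogens. For very elongated or flat molecules, use 30 and check that the overlay extends beyond one double layer, since matching layers can stack differently. Report molecules matched and RMSD together for all 66 pairs, with your settings, because a low RMSD means little when few molecules match.

Depending on your needs, there are good alternatives:

- CrystalCMP is my choice without a licence, as it is free and produces similarity dendrograms.
- XPac is better for identifying shared chains or layers. Use it alongside Mercury before claiming isostructurality, checking that its 3-D match includes every molecule, as it can skip alternate ones.
- CrystalExplorer adds contact fingerprints and interaction energies to help explain differences.

Keep only the major disorder component in your working CIFs, and test your settings on a pair you expect to match.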